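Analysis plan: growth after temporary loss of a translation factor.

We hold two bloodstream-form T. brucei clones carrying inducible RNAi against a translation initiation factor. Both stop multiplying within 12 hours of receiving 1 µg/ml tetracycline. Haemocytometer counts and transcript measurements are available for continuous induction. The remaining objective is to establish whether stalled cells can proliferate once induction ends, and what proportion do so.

We will first fix each clone's inducer dose at the minimum doxycycline concentration giving complete arrest. In tetracycline-free serum, we will bracket 300 pg/ml with 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml. The lowest concentration reproducing the routine induction curve in all replicates will be used, since any surplus could survive washing and bias recovery downward.

Doxycycline near this level permits recovery despite its tight repressor binding. Tetracycline requires about 2 ng/ml and reportedly varies more, although that difference is unquantified and neither dose is established for our clones.

After a 12-hour pulse at 3×10^5 cells/ml, cells will be washed in 20 ml of medium and returned to selective medium without inducer. Growth and mRNA will be followed for at least 72 hours, and an early plateau will not count as permanent arrest.

Tenfold dilutions plated at washout will give cloning efficiency, calculated as −ln(fraction of empty wells)/cells per well and expressed relative to washed, uninduced controls. Regrowth will count as reversal only if 1 µg/ml tetracycline arrests it again.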